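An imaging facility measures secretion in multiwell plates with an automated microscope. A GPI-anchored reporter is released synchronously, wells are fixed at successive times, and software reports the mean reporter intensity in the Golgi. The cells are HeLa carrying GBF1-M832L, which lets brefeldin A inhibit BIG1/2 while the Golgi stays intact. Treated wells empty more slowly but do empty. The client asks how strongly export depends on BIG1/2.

**Question 1. Does eventual emptying show that BIG1/2 are minor contributors?**

It does not. When these factors are inhibited, cargo can escape in microtubule-dependent tubules that appear to be unsorted. A fixed-well intensity counts that escape as export, just as a movie would. Expect a roughly twofold delay with microtubules intact to conceal what can be a complete block without them.

**Question 2. How should the plate be laid out and analysed?**

Cross vehicle and brefeldin A with the presence and absence of 10 µM nocodazole. Start nocodazole four hours ahead of release and never withdraw it. Check that stacks disperse and that vehicle wells still export. Add 10 µM brefeldin A at release or five minutes afterward, with cycloheximide in all wells. Reserve a series for brefeldin A washout at 60 minutes, which should restart export.

Fix wells at close intervals over two hours. Make sure the software captures every small stack in the Golgi marker channel. Assess the rising phase separately, as delayed arrival can imitate delayed exit. Fit the falling phase to F(t) = A·exp(−t/τ) + C, starting at the peak or the post-washout peak. Where there is no fall, give the fraction retained. Across independent plates, compare τ(treated)/τ(vehicle) between microtubule conditions. A greater ratio or a block under nocodazole suggests a bypass.

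**Question 3. What must accompany the numbers?**

Examine carriers with microtubules intact, preferably live, because fixation can disrupt tubules. Look for excess tubules that also contain co-released cation-dependent mannose 6-phosphate receptor. Such mixing suggests failed sorting, though it has been examined in few cells and needs checking here. Use Rab11 at high resolution to distinguish trans-Golgi retention from cargo in attached endosomes. Confirm by knockdown, which should delay export without stopping it.

Tell the client that nocodazole is nonphysiological. It tests microtubule-independent export and gives no percentage of normal traffic.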